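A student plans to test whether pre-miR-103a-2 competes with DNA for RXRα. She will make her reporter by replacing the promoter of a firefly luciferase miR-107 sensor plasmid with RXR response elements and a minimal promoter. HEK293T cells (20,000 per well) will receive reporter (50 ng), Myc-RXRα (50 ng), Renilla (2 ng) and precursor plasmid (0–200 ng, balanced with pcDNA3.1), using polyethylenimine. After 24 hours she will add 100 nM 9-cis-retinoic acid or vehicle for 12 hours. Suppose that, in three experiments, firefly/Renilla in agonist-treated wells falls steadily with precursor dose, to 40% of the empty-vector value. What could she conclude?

Competition for RXRα would lower the ratio, but so would anything else that selectively reduces firefly production. A general burden on expression should be largely corrected by Renilla and the balanced DNA. The reporter's origin, however, gives the precursor a direct route to firefly alone.

A miR-107 sensor carries miR-107 target sequence in its 3′ untranslated region, and replacing the promoter leaves that in place. HEK293T cells will process the precursor into miR-103a, which has the same seed as miR-107 and differs by only one nucleotide near its 3′ end. It should therefore silence the firefly transcript in a dose-dependent way, and could readily bring the signal to 40% without affecting RXRα. A similar proportional fall in vehicle wells, leaving fold induction unchanged, would fit this explanation.

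She should remove the target sequence and repeat the experiment, including a reporter with mutated response elements. For now, she can conclude only that the precursor plasmid represses this reporter, which is expected from ordinary microRNA silencing and does not establish competition with DNA.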